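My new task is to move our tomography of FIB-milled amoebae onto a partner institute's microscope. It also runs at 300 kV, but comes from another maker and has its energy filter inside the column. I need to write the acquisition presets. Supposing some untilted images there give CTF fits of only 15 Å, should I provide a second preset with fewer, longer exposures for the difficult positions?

Thinner lamella areas give CTF fits that reach further, while extra dose, from about 1 to 9 e⁻/Å², raises confidence without appreciably extending them. That is established for untilted amoeba images on one energy-filtered 300 kV instrument, so it is my working assumption for this one. A second preset would sacrifice alignment for a nicer score.

For difficult positions, I'll measure thickness in the reconstructed tomograms, expecting them to be thicker on average, and steer collection toward thinner areas. I'm writing one preset: 3° steps, about 3.2 e⁻/Å² per image.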